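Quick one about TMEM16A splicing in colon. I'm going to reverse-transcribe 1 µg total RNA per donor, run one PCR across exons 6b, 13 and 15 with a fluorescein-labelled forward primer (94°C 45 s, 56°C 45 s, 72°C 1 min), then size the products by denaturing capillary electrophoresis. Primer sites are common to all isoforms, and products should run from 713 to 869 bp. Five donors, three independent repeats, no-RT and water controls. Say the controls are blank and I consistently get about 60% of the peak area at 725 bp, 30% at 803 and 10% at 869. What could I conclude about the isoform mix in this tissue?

With one shared primer pair, all the isoforms compete in the same tube, so differences in RNA input and most differences in reaction efficiency affect them together. Each labelled strand carries one fluorescein, which makes peak area follow the number of molecules regardless of length. Denaturing the products also separates any heteroduplexes, so they won't appear as extra isoforms.

The sizes tell you which exons are present. Exon 6b adds 66 bp, exon 13 adds 12 and exon 15 adds 78. Starting from 713 bp with all three skipped, 725 is exon 13 alone, 803 is exons 13 and 15, and 869 contains all three. The one ambiguous size would be 791, which could be either exon 15 alone or 6b plus 13, but you have no peak there.

The thing I would weigh is that PCR can favour shorter products, and your biggest peak is the shortest. However, the longest is only about 20% longer, the products share most of their sequence, and a minute is adequate extension time for all of them. Some drift towards the short form is possible, so I would round the percentages. But overturning the order would take a twofold bias between 725 and 803 bp, or threefold between 803 and 869, which is unlikely for such similar products.

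You can conclude that colon from these donors consistently expresses three main splice combinations across this region. Roughly 60% of transcripts contain exon 13 without 6b or 15, roughly 30% contain 13 and 15, and roughly 10% contain all three. Put another way, exon 13 is included in essentially all detected transcripts, exon 15 in about 40%, and exon 6b in about 10%, where it accompanies both of the others. These are mRNA proportions averaged over the cells in your samples.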